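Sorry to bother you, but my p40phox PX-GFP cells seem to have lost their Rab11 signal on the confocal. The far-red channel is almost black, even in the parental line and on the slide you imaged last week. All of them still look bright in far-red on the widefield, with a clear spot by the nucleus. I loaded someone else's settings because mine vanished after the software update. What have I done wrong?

The borrowed settings are almost certainly the cause. Your staining is bright on the widefield, and even last week's slide is dark on the confocal, so there's no need to restain.

The quickest fix is to open a good confocal image from before the update in the microscope software and choose Reuse or Apply Settings. If that fails, put last week's slide on and check these in order:

- Make sure the 633 or 640 nm laser is on and enabled in the far-red track, starting at about 2% power.
- Check that the detector collects roughly 650 to 720 nm, assuming Alexa 647 or similar, and that the dichroic matches the laser.
- Set the pinhole to 1 Airy unit, offset to zero and gain to about 700 V for a conventional PMT.
- Autoscale the display, since a wide range can make good data look black.

Focus using GFP or DAPI, and avoid turning the laser right up, which could bleach the slide. If a fresh configuration from the dye wizard also gives nothing, ask the facility to check the laser and detector, as the update may have disrupted them. The widefield will do for basic checks meanwhile.

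Once it works, export your settings somewhere off that computer, and reimage controls alongside anything you plan to quantify.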